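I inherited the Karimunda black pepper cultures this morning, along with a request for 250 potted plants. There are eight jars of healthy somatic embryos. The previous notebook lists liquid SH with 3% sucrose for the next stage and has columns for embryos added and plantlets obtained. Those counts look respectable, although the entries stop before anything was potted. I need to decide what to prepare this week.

Those counts cannot tell me whether the roots will support a plant. Pepper converted on sucrose makes weak taproots, and I could lose about half in hardening despite a charcoal rooting passage. I will use hormone-free liquid SH with 30 g/L glucose and no sucrose. That should give thick taproots and let nearly everything survive direct potting in our growth room. Since the evidence covers only two related varieties, I will first harden plants from three flasks per sugar and choose by conversion fraction times survival fraction.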